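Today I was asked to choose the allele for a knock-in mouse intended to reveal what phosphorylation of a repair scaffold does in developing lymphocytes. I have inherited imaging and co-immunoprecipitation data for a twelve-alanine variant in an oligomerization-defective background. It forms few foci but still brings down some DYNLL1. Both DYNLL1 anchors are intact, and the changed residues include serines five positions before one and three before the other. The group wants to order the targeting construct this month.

These data arise from two simultaneous changes, since each alanine removes a phosphorylation site and alters a side chain. DYNLL1 grips about eight residues, so both upstream substitutions could loosen it, and their effects could accumulate. With oligomerization gone, the remaining binding may be inadequate. I could end up breeding a DYNLL1-binding mutant and calling its phenotype a signalling defect.

Before ordering, I will restore every site within five residues upstream of either anchor, just downstream, or on the borderline. That becomes my candidate allele. Separate constructs will change each restored site alone and all of them together.

I will quantify binding and foci against the parent and an anchor-disabled control, keeping oligomerization defective. Direct weakening is only an inference, so I will also measure binding with and without irradiation and compare unphosphorylated wild-type and mutant fragments.

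If the candidate loses foci while binding normally, it merits consideration for the mouse. If foci return, its removed sites are dispensable for foci, and the order must wait until I understand the restored ones.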